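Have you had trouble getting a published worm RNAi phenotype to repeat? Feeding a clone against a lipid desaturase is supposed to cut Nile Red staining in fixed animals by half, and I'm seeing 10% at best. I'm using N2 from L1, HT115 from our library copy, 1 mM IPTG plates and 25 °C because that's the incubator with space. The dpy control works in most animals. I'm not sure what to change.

Weak repeats are common with feeding RNAi, and I'd first sequence the clone and move to the paper's temperature, probably 20 °C. Library wells are sometimes wrong or mixed, and your dpy control only shows that the plates and worms support RNAi. Temperature matters here because worms adjust desaturase expression and fat stores with it, so 25 °C could shrink the difference.

Streak the clone on ampicillin plus tetracycline and sequence two or three colonies. Grow a verified one without tetracycline, seed fresh plates containing carbenicillin and 1 mM IPTG, and induce overnight at room temperature. Then compare it with empty vector at both temperatures, even if that means borrowing a shelf. Match animals by stage, ideally late L4 or as published, since they develop faster at 25 °C and eggs add lipid signal.

Take some for qPCR, with primers outside the RNAi insert. If knockdown is poor, start feeding in L4 mothers and score their progeny, or use an rrf-3 strain at 20 °C. If it is good, suspect the staining or compensation by a paralogue, as happens between fat-6 and fat-7. Stain all groups together, image in the green channel with fixed, unsaturated exposures, and include sbp-1 RNAi as a low-fat control.

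If that control works and yours still barely shifts, check fatty acid ratios by GC or test a mutant.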